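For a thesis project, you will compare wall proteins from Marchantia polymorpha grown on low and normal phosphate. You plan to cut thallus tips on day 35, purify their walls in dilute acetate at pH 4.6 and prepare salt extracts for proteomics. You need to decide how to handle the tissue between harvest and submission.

**1. What should the grinding buffer include?**

Add 10 mM TCEP, 20 mM DTT and polyvinylpolypyrrolidone (start with 1%) before crushing any tips. Together they give light brown, usable extracts.

**2. Why not rely on DTT and desalting?**

This tissue yields dark brown to near-black extracts with DTT alone, and the color remains after a 10DG column.

**3. What comes before the main harvest?**

Test the mixture against the same buffer minus TCEP, setting both to pH 4.6 after mixing. Proceed with the one that stays light and supplies enough protein with distinct gel bands.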